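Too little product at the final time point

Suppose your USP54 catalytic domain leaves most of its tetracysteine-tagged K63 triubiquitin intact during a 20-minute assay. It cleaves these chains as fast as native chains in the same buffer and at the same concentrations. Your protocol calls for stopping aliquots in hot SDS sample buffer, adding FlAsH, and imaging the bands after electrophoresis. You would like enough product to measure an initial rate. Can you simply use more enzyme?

Yes. More enzyme is the wrong first response when K63 triubiquitin is labeled with FlAsH before digestion. That labeling impairs cleavage by the USP54 catalytic domain and makes the enzyme seem less active than it is. Prelabeled chains therefore need a matched comparison with unlabeled ones, and those that fall behind can be replaced with chains bearing TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin.

In your protocol, the enzyme is denatured before the dye arrives. The only modification it encounters while active is the tag, which you already know leaves the rate unchanged. Optimize in the ordinary way.

1. Prepare a twofold enzyme series, such as one, two, four and eight times the present concentration. Include a tube without enzyme.

2. Hold the chain concentration, temperature and reaction buffer constant. Balance the volume of enzyme storage buffer across the tubes.

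3. Take a starting sample, add enzyme, and withdraw equal aliquots at 2, 5, 10 and 20 minutes.

4. Stop each aliquot immediately in hot SDS sample buffer, with TCEP to keep the tag's cysteines reduced.

5. Let the samples cool, then give each the same amount of FlAsH and the same labeling time.

6. Run the gel and scan it without saturating the bands. Only species that retain the tag give a specific signal, so divide the intact triubiquitin signal by the total for all tagged species in the lane.

7. Plot that fraction against time. Multiply the magnitude of the early, linear slope by the starting chain concentration to obtain the initial rate, and check that it rises in proportion to enzyme.

Adopt the lowest enzyme concentration that gives readily measured product within the linear range, and continue adding FlAsH to the stopped samples.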